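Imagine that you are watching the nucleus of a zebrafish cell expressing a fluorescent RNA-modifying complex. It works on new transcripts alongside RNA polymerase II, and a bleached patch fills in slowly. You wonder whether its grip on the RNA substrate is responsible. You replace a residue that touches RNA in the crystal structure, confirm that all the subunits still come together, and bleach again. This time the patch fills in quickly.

What have you learned? You know that the residue matters, but you do not yet know why. Size has little effect here, since tripling the mass slows free diffusion only about 1.4-fold. What counts is the slow things that a complex touches, and the polymerase is one of them. Your substitution could loosen that contact while leaving every subunit in place.

So purify the normal and altered complexes using a tag on an unchanged subunit. Blot for the cell's own polymerase, divide by the complex recovered, and repeat. You want a mutant for which that ratio stays normal.

Now suppose you find one, and it moves just like wild type. Can you dismiss RNA binding? You can do so only after showing that this very construct has lost both RNA binding and the activity that requires it, whatever others have reported. With those checks passed, RNA binding is probably not the main restraint. I say probably because the curve averages all the tagged molecules, and a small working fraction could behave differently.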